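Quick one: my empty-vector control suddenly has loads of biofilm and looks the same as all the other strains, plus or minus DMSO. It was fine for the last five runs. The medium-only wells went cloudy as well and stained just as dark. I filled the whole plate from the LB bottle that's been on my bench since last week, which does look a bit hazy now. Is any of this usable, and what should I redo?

Your LB is almost certainly contaminated, and none of this plate is usable. The hazy bottle and cloudy medium-only wells point to something growing in every well, which explains why all the strains look alike. You can't subtract the blanks, because the contaminant will grow differently alongside each strain. There's no reason to suspect your empty-vector control, and the five earlier runs stand if their blanks were clean.

Autoclave or bleach the bottle and discard any cultures grown in it, including the overnights. Check whether it also went into other experiments or new glycerol stocks. Restreak your strains from older frozen stocks onto selective plates, start overnights from single colonies in fresh LB with fresh antibiotic, and repeat the whole plate with and without DMSO.

While the streaks grow, incubate a few milliliters of the new LB alone, with antibiotic, and with DMSO at your assay temperature. If all stay clear, go ahead. If only a supplemented tube clouds, replace that stock. If the tubes stay clear but the next plate's blanks grow, look at your reservoirs, tips and splashing between wells.

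From now on, keep LB in 50 mL aliquots and open a new one for each run. Swirl it against the light first, and check your blanks before you spend time staining.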